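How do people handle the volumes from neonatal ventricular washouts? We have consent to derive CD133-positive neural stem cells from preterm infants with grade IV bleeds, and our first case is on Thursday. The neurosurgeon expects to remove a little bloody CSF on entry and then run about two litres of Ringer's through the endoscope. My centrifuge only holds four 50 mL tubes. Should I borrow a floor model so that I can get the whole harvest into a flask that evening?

**Best answer:** A flask made from the whole harvest would probably be poorer in CD133-positive cells than one made from that little bit of CSF. By passage 3, cultures of the washout have less than half the positive fraction of cultures of the undiluted fluid, despite growing in stem cell medium. Your small centrifuge is enough, because you only need one syringe.

1. Speak to the surgeon before Thursday, since this step matters most. Ask for a 50 mL syringe on the outflow channel, with CSF drawn under minimal suction before any Ringer's goes in. Have it capped and marked "first draw".
2. Process it promptly and by itself. If you want some washout as insurance, give it separate tubes and flasks.
3. Spin for 10 minutes at 370 × g. You do not need to remove the red cells.
4. Take up the pellet in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF (20 ng/mL), FGF2 (20 ng/mL) and LIF (10 ng/mL).
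5. Plate on Matrigel or poly-L-ornithine/laminin. There is no settled starting density, so try a few.
6. Replace the medium at 24–48 hours, and look for little aggregates among the erythrocytes.
7. Reseed at 12,000 cells/cm² whenever you passage. Doubling takes around four days.
8. Run flow cytometry at passage 3. You are looking for somewhere near 60% CD133-positive cells and no CD45, though babies differ a lot. Most cells should stain for SOX2, nestin and NKX2.1, with little PAX6. Some CD34 is no cause for alarm.

If you need greater purity, sort magnetically for CD133 once the cells have expanded. This advice rests on limited experience, so it is worth growing a little washout from your early cases and comparing each with the same baby's first draw at the same passage.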